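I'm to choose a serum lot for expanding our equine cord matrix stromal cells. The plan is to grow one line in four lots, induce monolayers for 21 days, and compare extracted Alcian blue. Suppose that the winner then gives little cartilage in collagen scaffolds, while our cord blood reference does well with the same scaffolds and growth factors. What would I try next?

I wouldn't blame dead growth factors, since the reference would have shown that they work.

What bothers me is converting an entire signal into one product. If another process generates that signal too, I could be selecting for the wrong process. I remember that dilute benzene-degrading cultures can make nitrite before touching benzene, probably by using vitamins, so nitrite reports degradation that hasn't begun.

My equivalent would be dye held in cells. Equine cord matrix cells can stain strongly that way after induction and still build little cartilage. I don't know whether serum affects this, but my winning lot might simply give the bluest cells.

I'd repeat the monolayers and ask where before how much, since extracted wells can no longer tell me. Better still, I'll photograph the first set: pH 1 stain, coded wells, 10× and 20×, brightfield with phase contrast. Only blue outside cell outlines, reproducibly above uninduced controls, will count. Any lot that passes goes into scaffolds for 28 days. If none passes, I'll try another line.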